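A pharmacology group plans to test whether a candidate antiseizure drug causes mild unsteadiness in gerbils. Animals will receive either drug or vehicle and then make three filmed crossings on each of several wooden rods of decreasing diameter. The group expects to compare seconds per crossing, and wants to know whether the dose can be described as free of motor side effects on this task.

**1. Why would equal times be insufficient?**

An impaired animal may crawl as fast as a healthy one walks. This is known in at least one mildly impaired mouse line, although labs' findings are mixed. It needs checking in dosed gerbils.

**2. What should the group measure?**

A scorer blind to treatment should use prewritten rules to call each attempt a walk, a crawl (such as hugging the rod or dragging the belly) or a failure (falling, jumping or being rescued). For every gerbil and rod, including the thinnest, divide walks by all attempts and compare treatments. Log times and hindlimb slips as well. Comparing times between treatments and between styles on the same rod shows whether crawling is masking an effect.

**3. What follows if dosed gerbils crawl more but are no slower?**

Timing has missed a drug effect. Impaired coordination is a likely explanation, but altered fear or motivation could contribute, and weight, strength and gait need examining. The group should report walking success as a main outcome and withhold the claim of no motor side effects.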